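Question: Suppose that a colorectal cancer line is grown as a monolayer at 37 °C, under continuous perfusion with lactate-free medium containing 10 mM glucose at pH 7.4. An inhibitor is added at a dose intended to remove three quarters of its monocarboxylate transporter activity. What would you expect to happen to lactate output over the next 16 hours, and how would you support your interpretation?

Model answer: The treatment reduces a passive conductance downstream of a continuing source. Passive flow is conductance multiplied by driving force, and anything that fails to leave adds to that force. Lasting flow therefore falls only if the source slows or its product is diverted.

With no lactate outside, efflux equals permeability times the product of internal proton and lactate concentrations. If permeability drops promptly to a quarter, output should dip, then recover as that product rises towards four times its starting value. Predicting a permanent 75% loss could greatly overstate the effect.

Whether these cells tolerate the rise cannot be deduced. The published picture is uneven: pancreatic lines can recover, breast and osteosarcoma lines may not, and lactate itself slows mouse T cells. Even slight cytoplasmic acidification could also hold glycolysis down and imitate an export limit.

I would therefore test the prediction with three measurements. Output should be sampled early and throughout, to separate the dip from the sustained rate. Permeability should be determined from initial efflux after loading with 30 mM lactate, at both the start and the end. Intracellular pH should be followed with a calibrated dye. Normal output at reduced permeability would indicate compensation, while a matching fall in both, with pH constant, would support export limitation.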